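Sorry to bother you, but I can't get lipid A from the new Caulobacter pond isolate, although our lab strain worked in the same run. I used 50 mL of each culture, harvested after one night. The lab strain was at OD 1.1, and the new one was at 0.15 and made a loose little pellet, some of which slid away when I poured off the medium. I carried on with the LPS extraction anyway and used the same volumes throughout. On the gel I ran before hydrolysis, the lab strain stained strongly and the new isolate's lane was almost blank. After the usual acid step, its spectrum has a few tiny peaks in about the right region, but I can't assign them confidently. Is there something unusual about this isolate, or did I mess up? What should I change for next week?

You most likely just had too few cells. The new isolate started with about a seventh of the biomass, and then some of that slid away. The nearly blank lane shows that the shortage arose before hydrolysis, so nothing yet suggests unusual lipid A.

For next week:

1. Start a preculture early and allow two or three days if needed. PYE at 25 to 30°C is a sensible choice, as pond isolates often grow slowly and may dislike rich medium.
2. Match the biomass using OD multiplied by volume. You'd need about 110 mL at OD 0.5, or 370 mL if it stays at 0.15. Check the flask walls, since wild Caulobacter often sticks to them.
3. Spin at about 10,000 g for 20 minutes and pipette off the medium. Leave a little behind, transfer the slurry to a small tube and spin again, as stalked cells can pack loosely.
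4. Run the gel before hydrolysis, with the lab strain alongside, and continue once the staining is roughly comparable.

If similar pellet weights still give a blank lane, run proteinase K digests of whole cells from both strains. Bands from the new isolate there would point to extraction losses, so check the fractions you normally discard, including the phenol phase if you use one.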